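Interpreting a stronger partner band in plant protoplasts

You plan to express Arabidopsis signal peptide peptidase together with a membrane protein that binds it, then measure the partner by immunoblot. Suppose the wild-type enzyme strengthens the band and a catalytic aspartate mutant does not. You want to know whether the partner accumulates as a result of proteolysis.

The customary check is to mutate the other aspartate, but both substitutions can disrupt more than catalysis. In mammalian SPPL2c, each also weakens binding to Frey and stops it from accumulating on coexpression. An inactive PAL-motif mutant still lets Frey accumulate. Whether the weaker binding reflects a lost active-site contact or a changed fold, the control you need is the same. The plant enzyme could differ, so test it directly.

Alter its PAL motif, leaving both aspartates untouched. Transfect replicate batches of protoplasts with empty vector, wild type, the aspartate mutant and the PAL mutant, aiming for comparable protease levels. Blot the partner and a known substrate. If the PAL variant still cuts, find an inactive replacement that retains the aspartates.

When both mutants lose the effect, confirm by co-immunoprecipitation that they still bind the partner before leaning toward cleavage. When either strengthens the band without cutting the substrate, drop proteolysis as your explanation and follow up the interaction.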